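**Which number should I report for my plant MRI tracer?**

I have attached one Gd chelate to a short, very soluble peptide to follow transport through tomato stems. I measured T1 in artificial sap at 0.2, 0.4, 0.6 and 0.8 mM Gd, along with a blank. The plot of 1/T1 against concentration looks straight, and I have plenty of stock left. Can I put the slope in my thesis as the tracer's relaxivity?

**Best answer**

First find out whether the tracer has a single relaxivity. Peptide conjugates can cluster as concentration rises, even when they are very soluble. Clusters tumble more slowly, which can raise r1 by something like twofold between tens of micromolar and a few millimolar. Your fourfold range could look straight anyway, with the top tubes pulling the slope above the value for dilute tracer.

The most useful change is to cover about a hundredfold range. Assay your stock for Gd and make 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM solutions, as far as they dissolve. Keep the sap, field and temperature fixed. Then give every tube its own relaxivity:

r1(c) = [1/T1(c) − 1/T1(blank)]/c.

Here T1 is in seconds and c is in mM Gd.

Prepare the blank and lowest concentrations several times. At the bottom you are subtracting similar numbers, so 1% errors in the rates can become about 5% in r1. An inaccurate blank also produces a spurious trend proportional to 1/c.

Now plot r1 against log concentration with error bars. If the values agree, report your slope and the range checked. If they climb, show the curve and state the concentration beside any value you quote. The dilute plateau represents unassociated tracer. If there is no plateau, your lowest reliable value is a probable upper bound for it.

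This behavior is known from only a few related peptides, and clustering is an inference from relaxation, so yours may well be flat. If it rises and you can vary the field, measure a concentrated tube. Even a weak hump near 40 MHz would support slowly tumbling assemblies.

Finally, label the result with its medium, field and temperature. Artificial sap cannot tell you the relaxivity of tracer bound inside a stem.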